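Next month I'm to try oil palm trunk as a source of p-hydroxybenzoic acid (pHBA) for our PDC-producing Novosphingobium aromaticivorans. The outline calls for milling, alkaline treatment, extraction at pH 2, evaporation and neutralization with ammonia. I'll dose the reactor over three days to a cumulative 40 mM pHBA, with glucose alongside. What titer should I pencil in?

Stoichiometry allows 40 mM, but nothing in this outline separates my acid from others of similar solubility. Whatever acids reach the flask will all claim base, and the culture inherits every cation. The salt dose can then be several times the substrate dose.

Poplar handled this way can need about four ammonium ions per pHBA, probably for this reason. If palm does too, I'd add 160 mM before any pH control, and this organism starts struggling near 100 mM. So I suspect a titer well short of 40 mM, even with other aromatics present.

A small trial extraction will tell me the actual ammonium-to-pHBA ratio. Beside it, I'll extract a portion twice with ethyl acetate at pH 5.5 and back-extract into plain water, checking recovery because palm may differ. That should bring the ratio nearer 1. I'll scale up a preparation only if its ratio times 40 mM, plus a provisional 25 mM for pH control, stays below 100 mM.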